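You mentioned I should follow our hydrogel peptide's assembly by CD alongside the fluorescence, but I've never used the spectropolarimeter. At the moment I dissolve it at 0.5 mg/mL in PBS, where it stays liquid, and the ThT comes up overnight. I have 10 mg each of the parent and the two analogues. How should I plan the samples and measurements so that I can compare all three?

I'd make one solution of each peptide at the same molar concentration, near your 0.5 mg/mL, and split it between CD (without dye) and ThT. Three independent 1 mL preparations use only about 1.5 mg of each. Dissolve them identically, staggering the starts, and check concentrations at 280 nm if they contain Trp or Tyr.

Keep PBS initially, since you know assembly works there. In a 0.5 mm quartz cell you should reach about 200 nm before chloride absorbs too strongly, enough to see a beta sheet minimum develop near 218 nm. To go lower, use 10 mM phosphate with 150 mM sodium fluoride, and repeat the ThT in that.

Have someone show you the nitrogen purge and lamp startup, then practise on the parent. Scan from 260 to 195 nm at 50 nm/min with 1 nm bandwidth, averaging three scans at your ThT temperature. Subtract buffer measured in the same cell, and discard data where the detector voltage exceeds its limit, about 600 V on a Jasco.

Measure immediately and at 1, 2, 4, 8 and 24 hours, inverting gently before sampling because fibrils settle. If the change falls overnight, automate scans every 30 minutes in a stoppered cell. Convert to mean residue ellipticity, then compare final spectra and half times, since ThT brightness can differ between analogues.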